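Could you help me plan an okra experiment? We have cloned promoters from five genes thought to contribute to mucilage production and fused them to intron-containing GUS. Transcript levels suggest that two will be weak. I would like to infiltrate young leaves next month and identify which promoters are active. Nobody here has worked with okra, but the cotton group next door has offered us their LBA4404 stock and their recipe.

A quick run could label working promoters inactive merely because the strain suits okra poorly. In upland cotton cotyledons, LBA4404 offers something like ten times the signal of GV3101 and four times that of EHA105. Even those figures are tentative, and in other species LBA4404 can give almost nothing.

First, put a 35S positive control, one likely weak promoter and a promoterless control into all three strains. Infiltrate at matched density, using at least three plants per combination, and sample after three, four and five days.

Calculate 4-MU per minute per milligram of protein, subtracting each strain's own promoterless value. Also measure a validated okra wound marker against a stable reference gene, calculating 2^(−ΔΔCt) relative to untreated leaves.

Both readouts matter. In cotton, LBA4404 and Silwet L-77 increase wound-responsive transcription, making EHA105 with 0.01% Tween 20 the compromise for stress-sensitive questions. Try Tween first here.

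Finally, run all five promoters in one strain. Choose the strongest if detection is limiting, or a gentler one with adequate signal if your genes respond to wounding.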